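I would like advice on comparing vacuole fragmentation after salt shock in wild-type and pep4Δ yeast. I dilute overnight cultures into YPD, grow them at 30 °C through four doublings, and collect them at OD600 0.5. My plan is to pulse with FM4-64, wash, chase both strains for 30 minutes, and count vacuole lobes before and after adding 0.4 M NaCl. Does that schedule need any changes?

Your schedule is suitable. Chase length becomes a concern when cultures enter early stationary phase, where dye delivery takes about 3 hours in wild type and often longer in pep4Δ, so that each strain needs its own timing. After four doublings in YPD, at OD600 0.5, your cells are in log phase. The long chase is not meant for them, and the usual 30 minutes applies.

Pulse the two strains in parallel, wash away free dye, and chase in YPD at 30 °C with shaking. As in any staining, glance at the untreated cells to see that the red rims coincide with vacuoles in transmitted light, and take your baseline images.

Add the salt after the chase, and image both strains at the same interval after addition. Keep a portion that receives medium without salt as a control. Collect z-stacks so that you catch overlapping lobes, count with the strain names hidden, and repeat with independent cultures. You can then compare the change in lobes per cell directly.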